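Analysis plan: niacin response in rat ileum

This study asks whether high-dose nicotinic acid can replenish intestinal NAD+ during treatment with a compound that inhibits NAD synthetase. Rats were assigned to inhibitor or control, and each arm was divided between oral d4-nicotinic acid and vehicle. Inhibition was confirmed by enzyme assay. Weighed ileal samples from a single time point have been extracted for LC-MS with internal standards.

**Primary endpoint.** Replenishment will be judged by total NAD+ per gram of ileum. Deuterium incorporation will not be required, because BST1 can substitute endogenous nicotinamide for the labeled base of nicotinic acid riboside (NAR). The nicotinamide riboside (NR) formed bypasses synthetase, so an incorporation endpoint could score successful replenishment as failure.

**Calculation.** Isotopologues M+0 to M+4 will be corrected for natural abundance and expressed in nmol/g. Within each arm, we will estimate mean(tracer) − mean(vehicle), with 95% confidence intervals, for total, unlabeled and labeled NAD+.

**Route assignment.** A predominantly M+3 gain will indicate ring retention, unless nicotinamide is itself appreciably labeled. An M+0 gain approximating the total gain will support exchange if labeled NAR and unlabeled NR also increase in the same extracts. Otherwise, it will be classed as unresolved, with decreased consumption as an alternative.

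**Scope.** The bypass rests on sparse mouse evidence, so we will check ileal BST1 abundance and NAR accumulation in these rats. Conclusions will be restricted to this tissue and dose. Attribution to BST1 would require its removal.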